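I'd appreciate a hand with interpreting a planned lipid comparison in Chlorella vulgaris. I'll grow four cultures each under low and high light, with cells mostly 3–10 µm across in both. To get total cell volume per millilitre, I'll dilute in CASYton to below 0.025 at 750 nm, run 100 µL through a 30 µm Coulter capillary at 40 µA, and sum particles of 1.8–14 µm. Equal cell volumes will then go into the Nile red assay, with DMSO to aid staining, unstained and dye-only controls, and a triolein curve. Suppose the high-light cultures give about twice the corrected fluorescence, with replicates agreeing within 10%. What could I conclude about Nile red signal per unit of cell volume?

A false twofold result would most plausibly trace back to the volume measurement, which the blanks and triolein curve cannot check. The high-light wells would need to contain twice the intended cell volume relative to the low-light wells.

The 1.8 µm cutoff could discard very small cells. However, a sphere that size holds about 3 fL, against 65 fL for a 5 µm cell. Hiding half the volume would take over twenty such particles per ordinary cell, in the high-light cultures alone. With both populations mostly 3–10 µm, the excluded material is probably debris and bacteria of little total volume.

Coincident passage through the aperture is also minor. At this dilution, roughly a few hundred thousand cells per millilitre, it should affect at most a few percent of events, and merged pulses largely preserve summed volume. The cells also fit the aperture's working range.

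The supported conclusion is that high-light cultures give about twice the Nile red signal per unit of cell volume. This is consistent with more neutral lipid, although an exact doubling of lipid would need an extraction-based measurement, since dye entry and pigment absorption can differ with growth light.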